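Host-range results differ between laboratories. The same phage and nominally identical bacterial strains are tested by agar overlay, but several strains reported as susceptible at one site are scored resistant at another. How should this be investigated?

Start by comparing scoring rules, because one site may count any clearing as susceptibility while the other requires plaques. Concentrated lysate can clear a lawn without replicating. Have both sites spot tenfold dilutions and report efficiency of plating against the same reference host. Score a zone without plaques as undetermined, since some such strains still produce phage. To check, infect broth cultures at about 0.1 phage per cell and titre on the reference host at 0 and 24 hours, looking for a reproducible rise over a cell-free control.

If the disagreement remains, exchange strains and phage stocks, and test all four combinations at each site in triplicate, with coded samples.

A result that follows the bacteria suggests mislabelling, receptor mutations or altered prophage or plasmid content, so return to the earliest frozen stocks and sequence persistent mismatches. One that follows the phage suggests host modification or mutation, so propagate a shared stock on one host. If it follows the laboratory, match the medium, calcium and magnesium, top agar strength, culture age and temperature.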